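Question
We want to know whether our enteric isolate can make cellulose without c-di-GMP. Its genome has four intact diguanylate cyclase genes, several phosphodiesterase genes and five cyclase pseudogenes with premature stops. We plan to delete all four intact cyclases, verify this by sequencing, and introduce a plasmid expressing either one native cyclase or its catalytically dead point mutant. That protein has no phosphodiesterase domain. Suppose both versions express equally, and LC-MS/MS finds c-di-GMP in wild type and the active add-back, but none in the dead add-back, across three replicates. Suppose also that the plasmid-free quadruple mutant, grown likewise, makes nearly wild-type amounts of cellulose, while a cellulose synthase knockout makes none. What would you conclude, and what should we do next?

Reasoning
The tempting reading is that cellulose is being made without c-di-GMP, so let me check which strain supplied each observation. The nucleotide was undetectable in the dead add-back. Cellulose was measured in the plasmid-free quadruple mutant. No single strain has shown both properties, and joining them assumes that the dead protein does nothing.

Could the cellulose signal be another polymer? The synthase knockout makes that unlikely. Could the nucleotide assay simply have failed? It detects c-di-GMP in wild type and the active add-back, so it works, although it has a detection limit. Could the dead protein be degrading the nucleotide? It has no phosphodiesterase domain. It might bind some, but a denaturing extraction should release that.

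There is another way for it to interfere, though. I know that diguanylate cyclases work as dimers, with each subunit contributing one GTP, so an abundant dead subunit could poison a compatible partner. Some cyclases also contact phosphodiesterases and might stimulate them without being catalytically active. Either effect matters only if a source of c-di-GMP remains, and there are five candidates. A premature stop need not abolish a cyclase, because readthrough or a downstream start can still yield the catalytic domain. Sequencing the four deletions would not exclude this, and equal expression of the add-backs says nothing about it.

So the plasmid-free mutant might retain enough c-di-GMP to drive cellulose synthesis, while the dead protein suppresses that remainder. Findings on this kind of effect vary from lab to lab. I cannot say this is happening, but bacterial cellulose synthases of the usual enteric type depend strongly on c-di-GMP, and I think a residual source is more likely than true independence.

For now I would conclude only that the four intact cyclases are dispensable for cellulose. Next I would measure c-di-GMP and cellulose together, in the same cultures, for both the plasmid-free mutant and the dead add-back. Nucleotide in the former, with cellulose lost in the latter, would send me to the pseudogenes. Abundant cellulose in a culture with no detectable nucleotide would support independence, down to the assay's limit.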